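Any method that captures a mixture may shortchange some members, and the rest then look more plentiful. I like to tell students about the first nCounter human microRNA panel, which can overlook miR-124 even in induced neurons full of it. The reason is unknown, but the consequence is that the wrong microRNA tops the list.

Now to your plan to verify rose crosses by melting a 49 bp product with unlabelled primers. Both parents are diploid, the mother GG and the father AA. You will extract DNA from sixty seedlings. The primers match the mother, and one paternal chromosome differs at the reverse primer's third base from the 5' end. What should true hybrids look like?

Each hybrid offers your primers two sequences, and poor recovery of one will exaggerate the other. That paternal chromosome could be your miR-124. About half the hybrids will inherit it, so you may see two heterozygote shapes, one near enough to GG to be discarded as selfed.

I cannot predict the size of the shift, and there may be none. Still, even a 5' mismatch can carry a heterozygote toward the perfectly matched homozygote, probably by delaying the other allele's amplification. Choose another marker or move that primer. Then try two dozen seedlings, and if a second heterozygote shape persists, sequence about 500 bp with outside primers and replace any assay with a variable primer site.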